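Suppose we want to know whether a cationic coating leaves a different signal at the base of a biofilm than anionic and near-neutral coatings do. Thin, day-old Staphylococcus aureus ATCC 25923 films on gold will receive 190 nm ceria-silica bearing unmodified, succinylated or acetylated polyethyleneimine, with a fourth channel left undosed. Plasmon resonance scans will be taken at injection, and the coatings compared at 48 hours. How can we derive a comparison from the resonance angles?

A result read in the first eight hours or so would wrongly make the coatings look alike, because all three lower the angle then. A run that short needs minimum reflectivity, which rises only with cationic particles. This comparison is made at 48 hours, when the angles have separated, so the ordinary calculation applies.

1. Start with the source of the dip. Light excites the plasmon when its wavevector along the gold matches the plasmon's: (2π/λ)n sin θ = k. Here λ is the vacuum wavelength, n is the prism's refractive index, θ is the internal resonance angle and k is the real part of the plasmon wavevector.

2. Relate this to the sample. The value of k increases with refractive index in the bottom 300–400 nm of the film. With λ and n fixed, replacing water there with higher-index material raises θ.

3. Remove the starting film's contribution. Inject at time t₀, once growth has plateaued, and calculate Δθ = θ(48 h) − θ(t₀) from the fitted dips in each channel.

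4. Remove further growth. This step assumes that the undosed film represents the background change in the dosed ones. The treatment effect is then S = Δθ(dosed) − Δθ(undosed).

5. Compare coatings. Calculate D = S(cationic) − S(other) for each of the other two. The shared control cancels, leaving the difference between their angle shifts.

6. Set the expected scale. By two days, cationic particles lift the angle about 2° above its starting value, while anionic and near-neutral channels return to baseline. Each D should therefore be near 2°.

A late rise supports accumulation at the base. It follows from step 2 that an unchanged angle does not exclude particles in the middle or upper layers.

The angle is enough for this question, so compare the coatings by their corrected 48-hour shifts as planned.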